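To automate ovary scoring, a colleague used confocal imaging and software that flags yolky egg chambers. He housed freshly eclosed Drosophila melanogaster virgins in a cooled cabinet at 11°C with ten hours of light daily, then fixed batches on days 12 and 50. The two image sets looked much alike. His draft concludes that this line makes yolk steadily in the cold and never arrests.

Those dates probably straddle the arrest. Whatever instrument detects it, yolk typically appears in around half of such females within two weeks, becomes scarcest near three, and returns in around half by six to nine despite continued cold. Similar endpoints therefore cannot establish steady production. He should image forty females from four vials at each of weeks 0, 1, 2, 3, 4, 6 and 9, plotting the fraction with any chamber at stage 8 or later. The dip's timing and depth are thinly documented, so he must measure them in this line.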